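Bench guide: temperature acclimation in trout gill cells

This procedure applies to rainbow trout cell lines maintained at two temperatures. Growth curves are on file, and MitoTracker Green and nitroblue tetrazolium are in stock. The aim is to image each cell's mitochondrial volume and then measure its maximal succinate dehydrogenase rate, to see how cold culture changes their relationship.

1. Express matrix-targeted GFP for imaging. Brief MitoTracker Green staining can depress the subsequent enzyme rate, even after thorough rinsing and with an artificial electron carrier.
2. At each temperature, confirm that labelled, imaged cells match unlabelled cells in activity, using 20–30 per group. GFP appears harmless to the assay, but that rests on sparse human evidence.
3. Keep one label throughout, because GFP can yield higher volume densities than dye.
4. If expression fails, stain one dish and assay another unstained. This protects the rates but provides only population averages.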